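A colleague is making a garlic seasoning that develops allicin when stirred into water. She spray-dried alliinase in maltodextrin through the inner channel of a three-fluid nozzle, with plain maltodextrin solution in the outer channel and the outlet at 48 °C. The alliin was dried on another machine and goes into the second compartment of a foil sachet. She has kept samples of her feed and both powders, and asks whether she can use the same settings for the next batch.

Her outer feed contains only maltodextrin, so the enzyme never shares a droplet with alliin. She can keep her arrangement.

An enzyme in the core becomes a concern when its substrate is sprayed through the same nozzle. The small molecule probably diffuses into the center, where the enzyme stays wet and active longest, and is spent making unstable allicin before the particle dries. That can cost a fifth or more of the yield, which is why a combined powder is made with alliin inside and alliinase outside. Her droplets hold nothing for the enzyme to convert, so exchanging the feeds would save no alliin.

The ordinary batch checks are enough. She should compare the activity of the feed and the enzyme powder per gram of total solids, allowing for the extra carrier from the outer stream. Mild drying in maltodextrin should preserve nearly all of it. She should then dissolve both powders together, wait an hour, and measure allicin. If both checks meet her specification, she can repeat the run and seal the sachets dry.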